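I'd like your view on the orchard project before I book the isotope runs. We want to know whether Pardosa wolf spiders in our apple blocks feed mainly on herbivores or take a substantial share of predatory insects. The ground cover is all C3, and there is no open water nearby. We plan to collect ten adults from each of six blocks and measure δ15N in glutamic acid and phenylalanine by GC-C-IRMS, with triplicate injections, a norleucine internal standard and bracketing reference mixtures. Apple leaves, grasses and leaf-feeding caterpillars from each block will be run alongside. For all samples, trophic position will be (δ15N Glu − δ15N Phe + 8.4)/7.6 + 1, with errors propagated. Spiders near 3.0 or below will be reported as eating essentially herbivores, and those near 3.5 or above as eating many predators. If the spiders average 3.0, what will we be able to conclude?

Your equation assumes that every feeding step widens the gap between glutamic acid and phenylalanine by 7.6‰, including the step into the spider. Much of the rest is well covered. C3 vegetation and the lack of open water make an unsuitable baseline from C4 or aquatic foods unlikely, while the leaves and grasses will show whether 8.4 suits your plants. The caterpillars test the first transfer, and your standards should catch analytical drift.

Some plant nitrogen will also reach Pardosa through litter, fungi and springtails. Microbes add a trophic step of their own, so this route could make detritivores look like predatory prey. That would complicate a reading of 3.5, but is unlikely to pull a high value down to 3.0.

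What happens inside the spider could do so. Glutamic acid becomes enriched because its breakdown preferentially removes light nitrogen, leaving the heavier remainder to be built into tissue. The size of that effect depends on how much is broken down and how much passes straight into protein. Spiders eat large, protein-rich meals between fasts, excrete mainly guanine, and put nitrogen into silk, venom and eggs. I would not assume that this budget gives the same enrichment as a caterpillar's, and none of your samples tests it.

Suppose half their dietary protein came from herbivores and half from predators, making their true position 3.5. If the spider's own step were only 3.8‰, you would calculate exactly 3.0, with the plants and caterpillars still falling perfectly at 1 and 2. That figure is only an illustration, and I don't know that Pardosa enriches so little. But any such bias would be shared by all sixty animals, so replication would not reveal it.

I am therefore confident that 3.0 alone would be compatible with eating herbivores, but would not exclude a substantial share of predators. Before booking the full set, rear some juvenile Pardosa through several moults on one isotopically constant prey, so that most of their tissue is new, and measure both prey and spiders. Then use that enrichment, with its uncertainty, for the final step. If the field animals still come out tightly around 3.0, you can reasonably report that they feed mainly on herbivores.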